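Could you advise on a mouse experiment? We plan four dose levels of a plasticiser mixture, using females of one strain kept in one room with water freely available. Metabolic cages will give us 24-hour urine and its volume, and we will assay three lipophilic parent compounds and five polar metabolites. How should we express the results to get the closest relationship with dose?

Your design already restrains a nuisance variable that you could also correct for afterwards. A correction can remove only the variation that is left, while its measurement error enters in full, so a well-controlled experiment may come out noisier for it.

Here the nuisance is dilution, and the tempting correction is to multiply by urine volume. Shared housing and full-day collection probably even out much of the dilution, whereas drops stranded on a funnel can be a sizeable share of a mouse's output. You could end up making a useful marker look poor.

In rats kept this way, converting to amount can weaken the dose relationship for most of a mixed panel, and even polar metabolites gain little or lose. For mice that is only a suspicion, so start with concentration and test each analyte. Check first whether volume changes with dose, since conversion would then alter the signal too. Subtract the dose-group means from log concentration and log volume, and regress the concentration residuals on the volume residuals. Multiplying reduces log-scale scatter only if the slope is below −0.5. Then bootstrap mice within dose groups, and switch to amount only where the interval for the R² difference shows a convincing gain.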